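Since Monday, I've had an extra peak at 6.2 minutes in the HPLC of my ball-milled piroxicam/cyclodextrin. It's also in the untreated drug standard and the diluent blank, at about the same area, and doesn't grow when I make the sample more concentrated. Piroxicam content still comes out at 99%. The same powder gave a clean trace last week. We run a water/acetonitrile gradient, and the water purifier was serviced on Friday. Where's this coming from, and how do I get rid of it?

The likeliest source is the water from the serviced purifier. Organics from new cartridges or sanitiser collect on the column early in the gradient, then elute as the acetonitrile rises. A constant peak that also appears in the blank isn't coming from your powder.

To check, run the gradient without injecting, then repeat with three times the equilibration time. A peak that grows points to the aqueous mobile phase.

- If it grows, make fresh mobile phase and diluent with bottled HPLC water in clean glassware. Purge the lines and wash the column with 90 to 95% acetonitrile for 30 minutes, rinsing out any buffer first. If the peak survives, try fresh additives and acetonitrile, and clean the inlet filters.
- If it appears only when you inject, remake the diluent with bottled water, then try new vials and caps, omitting any syringe filter.
- If it shrinks over successive blank injections, suspect carryover and replace the needle wash.

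Drain the purifier's tank, flush the new cartridges as the manual directs, and stay on bottled water until it gives a clean blank. A reading of 18.2 MΩ·cm does not rule out organics. If the peak keeps returning, call the service engineer back.

Your assay results should stand provided the peak is resolved from piroxicam.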